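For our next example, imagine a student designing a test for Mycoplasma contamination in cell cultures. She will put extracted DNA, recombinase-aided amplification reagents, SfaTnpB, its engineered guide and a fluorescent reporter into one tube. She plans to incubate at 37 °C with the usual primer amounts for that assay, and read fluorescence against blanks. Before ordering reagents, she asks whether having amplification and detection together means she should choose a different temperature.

Think back to when sharing a tube does force a change of temperature. Pair SfaTnpB with LAMP and Bst 3.0 at full strength, and at 54–65 °C you get DNA but no light. LAMP's primers and polymerase jointly hold the nuclease back, and that system does best with a leaner mix at 46–48 °C.

Now look at her amplification chemistry. It is recombinase-aided, and its normal 37 °C is already the nuclease's optimum. There is no temperature conflict to resolve, and her tube contains neither a LAMP primer set nor Bst 3.0. Borrowing the 48 °C setting would actually take her away from the temperature both reactions favour.

So she proceeds in the ordinary way. She runs replicate dilutions of a standard with no-template controls, knowing that this format can detect a few copies per microlitre. She checks uninfected cell DNA and non-target bacteria, then compares some culture extracts with qPCR. Tell her to order the reagents, keep her primer amounts and stay at 37 °C.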